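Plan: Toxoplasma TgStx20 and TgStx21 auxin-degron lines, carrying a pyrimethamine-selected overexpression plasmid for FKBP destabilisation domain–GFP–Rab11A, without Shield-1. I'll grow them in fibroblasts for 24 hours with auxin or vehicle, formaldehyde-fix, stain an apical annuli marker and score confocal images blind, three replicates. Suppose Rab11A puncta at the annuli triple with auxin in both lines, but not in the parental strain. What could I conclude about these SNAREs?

The reporter is the first thing I would question, because excess Rab11A can disturb trafficking and might pile up where the native protein would not. Without Shield-1, though, the destabilisation domain sends most of the fusion protein for degradation, so you are imaging a small residual pool despite the overexpression plasmid. The signal may be dim, but your supposed result means it is scorable. The same construct is also present with vehicle and in the auxin-treated parental strain. To create a threefold rise, it would have to cause a jam only when either SNARE is missing, which is unlikely at that level and would still imply a role for the SNAREs there. Similar whole-parasite GFP intensity across conditions would confirm that you are seeing redistribution.

The other concern is that 24 hours of depletion could make parasites sick enough to misplace vesicles generally. The parental strain controls for auxin itself, but not for this. However, general deterioration would be expected to scatter puncta or distort the cells, whereas you would have accumulation at a defined site after removing either of two fusion proteins. Provided the annuli marker and parasite shape look normal, and puncta have not tripled everywhere, this is a weak alternative.

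You could reasonably conclude that TgStx20 and TgStx21 are each needed for normal turnover of Rab11A-positive vesicles at the apical annuli. The likeliest reading is that vesicles still arrive without them but fail to fuse efficiently with the plasma membrane, supporting the annuli as sites of SNARE-dependent exocytosis. Fixed confocal images cannot separate failed docking from failed fusion, or show that the two proteins form one complex or bind Rab11A. A matching fall in dense granule protein secretion would be the most direct support for the fusion interpretation.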